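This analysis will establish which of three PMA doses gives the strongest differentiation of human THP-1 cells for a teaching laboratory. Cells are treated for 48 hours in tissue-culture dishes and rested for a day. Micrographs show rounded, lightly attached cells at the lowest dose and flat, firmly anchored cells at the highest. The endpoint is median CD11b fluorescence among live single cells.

Adhesion rises with dose, so digesting until release would give the highest dose the most enzyme exposure. Warm Accutase reduces CD11b staining on mouse GM-CSF macrophages and could distort this comparison too, even with equal timing. Every dish will receive only ten minutes of Accutase at room temperature, after which attached cells will be gently scraped and pooled with those released. Because THP-1 cells require separate validation, each dose will have reference dishes scraped after 15 minutes in EDTA on ice. A signal deficit exceeding replicate variation will trigger shorter digestion or EDTA harvesting.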